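A dye dripped into a mouse's nose marks the macrophages living in its lungs. During allergen exposure, dendritic cells can briefly pick it up too, possibly by swallowing marked cells. Check only at the start and finish, and the label looks more selective than it is.

In the testis, deleting an essential gene produces deficient sperm precursors that soon die. Wait too long, and the survivors are mostly cells that escaped, making the deletion look ineffective. Both experiments pass through a revealing state that doesn't last.

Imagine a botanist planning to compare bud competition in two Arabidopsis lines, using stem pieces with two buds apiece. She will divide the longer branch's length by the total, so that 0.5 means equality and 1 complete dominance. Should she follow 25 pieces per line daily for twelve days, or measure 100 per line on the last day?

The larger experiment leaves its middle unwatched, where a temporary difference could hide. Her equivalent of the stray dye or the doomed cells is one bud's lead. In some lines the winning branch stops and the suppressed bud draws level, so strong competition scores as weak, however many stems she measures.

She should take the daily option, since two good branches mean weak competition only if they grew together. Plotting one bud's length against the other's, day by day, separates a diagonal path of shared growth from the dogleg of a handover. She should count both kinds before trusting the final score.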